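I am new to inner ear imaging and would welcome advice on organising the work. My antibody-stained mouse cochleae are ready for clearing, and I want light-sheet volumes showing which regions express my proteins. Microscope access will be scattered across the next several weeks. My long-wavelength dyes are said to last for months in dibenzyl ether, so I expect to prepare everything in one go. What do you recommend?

Prepare only what each session can handle, beginning about three days before it, and finish imaging within a week. Your dyes may last, but cochleae left in dibenzyl ether over one to two weeks gain false signal in the stria vascularis, at 647 and above all 790 nm, which can look stronger than genuine expression. To prepare everything together, substitute ethyl cinnamate clearing, provided your targets show through the remaining pigment. Either way, skip the rocker to protect the organ of Corti. These intervals are approximate, so watch for brightening in controls lacking primary antibody.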